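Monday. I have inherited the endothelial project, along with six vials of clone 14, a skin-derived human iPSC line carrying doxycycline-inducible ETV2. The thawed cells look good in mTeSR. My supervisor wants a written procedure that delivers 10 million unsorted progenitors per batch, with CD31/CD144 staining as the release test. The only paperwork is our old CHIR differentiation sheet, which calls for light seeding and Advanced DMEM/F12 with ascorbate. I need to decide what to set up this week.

Above all, I must induce in plain DMEM/F12 with no insulin. The old sheet was written for a different route, and its medium would get me only about a third double-positive cells, where I should be reaching over 95%. Advanced DMEM/F12 already has insulin in it, and insulin costs purity, so ITS and standard B-27 are out too. Simply leaving the cells in mTeSR would land me somewhere between. Since mTeSR has insulin as well, something else must also matter.

I should expect to finish with fewer cells than I start with, so light seeding has to go. Tomorrow I will put single cells onto Matrigel-coated six-well plates in mTeSR with 10 µM Y-27632. Two million per well is my best guess, and I will set 1 and 3 million alongside.

On Wednesday, 24 hours later, I want to see nearly confluent monolayers. I will rinse out the maintenance medium and add the plain medium with 1 µg/mL doxycycline, leaving out serum and growth factors. Thursday and Friday get identical feeds.

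Saturday makes 72 hours. I will check for cobblestones from edge to edge, since colony-like clumps would suggest unconverted cells. Then I will detach with Accutase, count and stain. If purity disappoints, I will reread the medium label and review Wednesday's confluence first.

My yield is viable cells harvested × double-positive fraction ÷ cells seeded. Supposing it were 0.5, each 2-million-cell well would give 1 million progenitors, and I would need ten wells plus spares. Alternatively, I can expand afterward for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, recording those numbers separately.

These conditions have been established in very few lines, so I will run all three densities three independent times before writing acceptance limits. I will also note that passing the stain proves neither maturity nor function.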